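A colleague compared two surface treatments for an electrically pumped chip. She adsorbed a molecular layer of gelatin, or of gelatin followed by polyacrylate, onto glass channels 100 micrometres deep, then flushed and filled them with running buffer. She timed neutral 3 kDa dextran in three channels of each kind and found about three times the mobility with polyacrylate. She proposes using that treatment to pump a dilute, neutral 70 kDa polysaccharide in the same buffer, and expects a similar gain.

Her expectation is reasonable, and she can go ahead.

A small tracer becomes a doubtful substitute for a large solute when both must pass through a polymer network. Even a 2% crosslinked gelatin gel can roughly halve a large dextran's mobility relative to a small one's, while a gel containing polyacrylate can favour the large one. The ratio between gels then changes with size. That behaviour is not found consistently, and anyone using gel-filled channels should check it by running several sizes in each gel.

Here the polymers only coat the walls, and the channels contain buffer. Both solutes are thousands of times smaller than the channel depth, so there are no pores to sieve or exclude them. Both travel with the liquid, and the standard procedure is enough.

1. Level the reservoirs so that pressure does not add a flow of its own.
2. Record the current I, resistance R and length L of each channel, and obtain the field from E = IR/L.
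3. Time the dextran with the voltage applied, then watch for the same interval without it to account for spreading and background drift.
4. Divide the difference between those speeds by E to obtain mobility.
5. Average the three channels for each treatment, and report the ratio of the means with its uncertainty.
6. Repeat a reading after a typical operating period, since adsorbed coatings can wash off.

The polysaccharide will diffuse more slowly than the tracer, so its front may look sharper, but its average drift should be the same. It is neutral, so electrophoresis adds nothing, and it is dilute enough to leave viscosity essentially unchanged. Provided her records cover these routine steps, the roughly threefold gain is a fair prediction, and extra tracer sizes are unnecessary.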